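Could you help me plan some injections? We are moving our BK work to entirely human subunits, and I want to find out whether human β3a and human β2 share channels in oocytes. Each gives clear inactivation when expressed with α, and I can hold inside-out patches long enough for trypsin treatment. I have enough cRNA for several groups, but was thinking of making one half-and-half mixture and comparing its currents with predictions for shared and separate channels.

Spend that cRNA on a ratio series, because equal injection need not give equal incorporation. Mouse β3a works well alone, yet is almost invisible beside equimolar human β2. That bias is unexplained, so measure it afresh for your pair.

Hold β2:α near 1:1. Alongside your equal mix, start with β3a at 4, 8, 12 and 24 times β2, adjusting until you obtain intermediate tails. Use one set of stocks and one oocyte batch. For a β3a excess R, write the effective β2 share as p = s/(s + R), with the same unknown s throughout.

Collect your own single-β controls, since human β3a inactivates more slowly and less completely than mouse β3a. Digest fully, normalize steady current to its endpoint, and fit [1 − exp(−t/τ)]^n, allowing for any initial steady current. You need distinct digestion rates and exponents near four.

Taking a = exp(−t/τ2) and b = exp(−t/τ3), compare [1 − pa − (1 − p)b]^4 for random sharing with p(1 − a)^4 + (1 − p)(1 − b)^4 for separate channels, making the same allowance. Fit every mixture together, varying only s, and favor the model whose residuals stay small at all ratios.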